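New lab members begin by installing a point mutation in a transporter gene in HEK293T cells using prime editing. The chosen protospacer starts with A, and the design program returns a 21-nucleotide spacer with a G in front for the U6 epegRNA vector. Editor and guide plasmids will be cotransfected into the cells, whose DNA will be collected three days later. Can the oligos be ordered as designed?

The cells being edited receive plasmids, so they will keep making both editor and guide for days. An extra 5′ G is a concern when virus-like particles deliver one small, brief dose of ribonucleoprotein, because nothing makes up for poor loading. Under sustained expression it is often tolerated. Order the oligos as designed.

1. Confirm that the 20 bases after the added G match the sequence immediately upstream of the PAM, since these determine targeting.
2. Keep the leading G, because it helps U6 initiate transcription.
3. Include nearby silent substitutions where the coding sequence permits, as they can help the edit escape mismatch repair.
4. Sequence the finished guide plasmid to catch synthesis and cloning errors.
5. Transfect replicate wells and keep an untreated control, so that variability and background errors can be measured.
6. Harvest on day three and sequence the amplicon. Divide reads with the intended edit and no indel by all aligned reads, so that byproducts are not counted as successes.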